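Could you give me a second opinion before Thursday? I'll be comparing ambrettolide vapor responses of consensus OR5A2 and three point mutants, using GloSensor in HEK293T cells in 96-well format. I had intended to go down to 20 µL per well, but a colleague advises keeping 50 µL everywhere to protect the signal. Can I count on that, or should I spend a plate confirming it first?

Yes, you can rely on it, and you can save the plate. In this very system, 50 µL gives around three times the peak you would get from 20 µL, so draining the wells to speed up the musk would throw away most of your signal. Matching the volumes also stops a pipetting difference from looking like the effect of a mutation. Nobody has established that going above 50 µL gains anything more. On Thursday, run the parent receptor, all three mutants and their blanks at 50 µL apiece.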